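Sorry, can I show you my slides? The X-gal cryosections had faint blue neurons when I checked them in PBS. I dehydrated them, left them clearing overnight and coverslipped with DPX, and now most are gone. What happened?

The overnight clearing most likely leached out the blue. The X-gal product is stable in water but slowly dissolves in xylene and similar solvents, and faint cells disappear first.

Have a quick look at high power in brightfield with the condenser diaphragm open, since pale deposits can look different once cleared. Check that the tissue is still there too. If whole sections have lifted, use charged slides and dry them for an hour before staining. If the tissue is intact and the blue has gone, restaining won't recover it, because the enzyme won't have survived the solvents. Photograph what remains, but don't use these slides for counts.

With spare sections, stain overnight at 37°C in a dark, humid box to build up the signal, alongside a lacZ-negative control. Rinse in PBS, postfix in 4% PFA for ten minutes, rinse again and mount in an aqueous medium such as Mowiol or glycerol gelatin. Skip the counterstain, or limit nuclear fast red to about 30 seconds so it doesn't hide weak cells.

If you need DPX, give them about 30 seconds in each alcohol and two one-minute changes of xylene, then coverslip immediately. Try one slide first, and photograph it in PBS beforehand so you can see whether anything is lost.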